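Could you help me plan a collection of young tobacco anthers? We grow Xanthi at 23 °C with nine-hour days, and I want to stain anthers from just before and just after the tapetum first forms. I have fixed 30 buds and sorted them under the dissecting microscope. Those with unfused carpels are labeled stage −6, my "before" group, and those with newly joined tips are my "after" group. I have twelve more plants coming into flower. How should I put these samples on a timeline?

Section the anthers and carpels of each bud and score them separately before assigning any groups. Carpels close slowly, and under short days the inner tapetum appears roughly two days before the tips fuse. Although the staging table puts unfused carpels at −6 and the tapetum at −5, many of your "before" buds may already have one.

1. Record inner tapetum, outer tapetum and carpel state individually. Expect only the inner tapetum when the tips nearly meet, and seek your "before" anthers in buds whose carpels are just starting to arch. Confirm fusion in sections, since touching tips can retain distinct epidermises. For fresh buds, dental impressions taken before fixation let you image the surface too.

2. Measure every pistil, using sections below 3 mm. Length lets you order the buds already fixed.

3. Measure corollas daily on separate plants. Choose a reference length R within exponential growth. A flower reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where lengths L1 and L2 bracket R at times t1 and t2. Intervals between successive flowers are plastochrons. Average these by position, because they can double along a cyme, and check that successive flowers have similar exponential growth rates.

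4. For each newly harvested cyme, calculate the plastochron index, n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest exceeding R, Ln is its corolla length, and Lnext is that of the next flower. Convert index differences into days to align cymes, then subtract successive plastochrons to age younger buds.

5. Plot each feature against age and pistil length. Keep buds whose organs disagree, and reject any sorting feature found both before and after tapetum formation.

The expected timing rests on limited material from one cultivar, and ages are uncertain by about a day, so let your own sections set the group boundary.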